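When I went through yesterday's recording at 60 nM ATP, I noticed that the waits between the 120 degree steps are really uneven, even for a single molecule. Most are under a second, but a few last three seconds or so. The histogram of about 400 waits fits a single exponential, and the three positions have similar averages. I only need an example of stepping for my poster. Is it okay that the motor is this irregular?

Yes, that is just how a healthy motor should behave. At 60 nM ATP, each wait is mostly the time until the next ATP molecule happens to bind. Binding is random, with a constant chance per unit time, which gives the single exponential you found. Similar averages at the three positions are what you expect from three equivalent catalytic sites.

The long waits belong to the same distribution. If your mean is 0.6 seconds, for example, about 80% of waits will be under a second, and two or three out of 400 will exceed three seconds.

Yesterday's recording is all you need for the poster:

1. Choose a representative stretch of about 10 to 15 steps with clear plateaus and little drift. Keep the natural mix of short and long waits.
2. Plot cumulative angle against time, with faint horizontal lines every 120 degrees. Show the raw trace, since heavy smoothing rounds off steps and hides brief waits. An occasional apparent 240 degree jump is usually two steps in quick succession.
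3. If there is room, add the histogram and its fit as an inset, giving the time constant and the numbers of waits and molecules.
4. Put the frame rate, probe size and temperature in the caption, with a sentence such as "Rotation at 60 nM ATP proceeds in 120 degree steps, with exponentially distributed dwells consistent with rate-limiting ATP binding."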